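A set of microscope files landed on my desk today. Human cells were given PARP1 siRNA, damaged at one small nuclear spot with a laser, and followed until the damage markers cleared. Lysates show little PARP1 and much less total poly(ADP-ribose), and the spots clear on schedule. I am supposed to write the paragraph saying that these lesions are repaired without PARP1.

The lysates describe the whole cell, but my claim concerns one spot. A small surviving pool could concentrate there and do the job, so I need to look at the spot itself.

I will stain for endogenous PARP1 and its product, poly(ADP-ribose), before irradiation and from the first minute until repair ends. Identically transfected non-targeting cells will set the schedule, and I will keep later times to catch delayed arrival. Laser dose, initial damage, antibodies and exposure must match.

For each stain, I will subtract the intensity of undamaged nucleoplasm from that of the spot, then divide knockdown by control wherever the control is clearly above background. I must avoid scaling to each nucleus's own brightness, which would hide how much protein actually arrives.

If PARP1 and polymer still build up, even late, my paragraph will say that clearance was unchanged at this depletion and the requirement is unresolved. Then I will repeat the imaging in knockout cells. "Without PARP1" needs normal repair with both local signals suppressed throughout.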